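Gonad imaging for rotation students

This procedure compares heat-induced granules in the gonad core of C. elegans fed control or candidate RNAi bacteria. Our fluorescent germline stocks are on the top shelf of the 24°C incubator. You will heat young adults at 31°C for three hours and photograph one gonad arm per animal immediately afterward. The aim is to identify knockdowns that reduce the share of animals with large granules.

1. Grow every assay group at 20°C from hatching. Rearing at the stock temperature nearly eliminates large core granules, leaving little for RNAi to reduce.
2. Start with fresh hatchlings, because briefly cooling older worms may not restore the response.
3. If fluorescence silences, use a knock-in or CGH-1 staining so that cultures can stay cool.
4. Require large core granules in roughly nine in ten heated control animals. Oocyte granules and hsp-16.2 induction cannot validate the run, because both persist in worms grown warm.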